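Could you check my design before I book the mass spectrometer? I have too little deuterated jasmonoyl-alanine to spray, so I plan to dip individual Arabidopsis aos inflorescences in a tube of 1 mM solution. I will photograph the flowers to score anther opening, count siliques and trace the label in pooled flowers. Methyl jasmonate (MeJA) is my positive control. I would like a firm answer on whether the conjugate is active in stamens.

Save your labeled material until you can rescue these plants with JA-Ile. Although it is the established hormone, spraying it leaves jasmonate-deficient plants essentially sterile, whereas MeJA works reliably and free jasmonic acid works poorly. Do not count on dipping or 1 mM to cure that. The evidence is sparse, so test your own formulation.

1. Dip at least six plants per group daily for two weeks in vehicle, MeJA or JA-Ile. Isolate the MeJA group because of its vapor.
2. If MeJA fails, troubleshoot the setup. If only MeJA works, try introducing JA-Ile into closed buds, or measure COI1 binding with several JAZ proteins. Neither is a proven fix.
3. Once JA-Ile works repeatedly, apply your conjugate identically alongside those controls. Without that success, closed anthers cannot show inactivity.
4. Include aos gh3.10 jar1, since rescue confined to aos suggests conversion to JA-Ile.

Use the label to study metabolism only. Finding it, or its products, in pooled flowers does not show that anything reached the anthers while they could respond.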